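On ice, small macrophages from the mouse abdomen stain weakly for CD36, a protein that imports fat. At 37 °C they nevertheless take up more fatty acid than their brighter neighbours, possibly because transporter stored inside moves to the surface.

In fly cells, a one-minute exposure to fluorescent dextran shows that an actin inhibitor sharply cuts fluid uptake. Longer exposures lose the difference, because the drug also slows release. In each case, a still picture of one compartment misrepresents movement.

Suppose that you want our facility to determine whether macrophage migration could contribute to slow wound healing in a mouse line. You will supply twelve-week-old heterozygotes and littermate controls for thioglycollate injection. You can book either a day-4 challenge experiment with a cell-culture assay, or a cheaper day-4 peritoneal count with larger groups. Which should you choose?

The cheaper service measures a stock built up over days, and a stock can hold steady when its inflow and outflow shrink together. The cavity is like the fly cell, and four days is like the long exposure. As with CD36, what lies outside the sampled compartment goes unseen, though the mechanisms differ. You could get matching counts and drop migration from your investigation too soon.

Book the challenge. A normal late count can completely mask a migration defect, plausibly because poorly motile cells are slow both to arrive and to depart. On day 4, we randomize each genotype to intraperitoneal lipopolysaccharide (1.25 µg) or PBS and lavage after four hours. The PBS arms provide your ordinary count anyway. Provided wild-type numbers clearly fall, proportionally greater retention in mutants suggests impaired exit. Whatever the counts, we also run 18-hour transwells on macrophages unexposed to lipopolysaccharide, with and without 10 ng/mL MCP-1, before reporting migration as normal.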